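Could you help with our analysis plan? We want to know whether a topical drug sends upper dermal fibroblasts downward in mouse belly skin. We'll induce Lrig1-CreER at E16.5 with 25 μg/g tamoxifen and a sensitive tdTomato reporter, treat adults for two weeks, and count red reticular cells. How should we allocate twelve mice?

Your count assumes that a label identifies just one population. Carried into new conditions, markers often pick up others. Smooth muscle actin flags activated fibroblasts in injured mammalian hearts, for instance, but in cut zebrafish hearts whose regeneration is blocked with a metalloproteinase inhibitor, the extra cells it marks lack a fibroblast reporter. You could similarly score ordinary reticular residents as migrants and exaggerate the drug's effect.

In back skin, efficient Lrig1-CreER induction at E16.5 already labels reticular fibroblasts, many sheath cells and occasional Sca1+ cells in the fat. Belly skin may do likewise, so pilot it first. Then give six mice drug and six vehicle, identically induced and matched for hair cycle. Calculate each animal's red fraction of reticular PDGFRα+ cells, excluding sheath, and test for an increase over vehicle.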